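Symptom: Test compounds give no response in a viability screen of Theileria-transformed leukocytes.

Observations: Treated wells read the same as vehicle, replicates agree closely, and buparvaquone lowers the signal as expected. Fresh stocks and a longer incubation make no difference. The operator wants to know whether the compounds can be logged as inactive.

Cause: The signal comes from the host. The compounds may be inactive, but leukocytes can also proliferate normally for days despite a buparvaquone-sized drop in parasite load. A working positive control does not exclude this.

Action: Log antiparasitic activity as undetermined. Repeat all treatments with both controls, and stain with DAPI plus a parasite nuclear marker. Count parasite nuclei per cell in 50 or more cells per condition, in three experiments. Compute 1 − (treated mean / vehicle mean), and flag reductions over three standard deviations from vehicle, regardless of viability.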